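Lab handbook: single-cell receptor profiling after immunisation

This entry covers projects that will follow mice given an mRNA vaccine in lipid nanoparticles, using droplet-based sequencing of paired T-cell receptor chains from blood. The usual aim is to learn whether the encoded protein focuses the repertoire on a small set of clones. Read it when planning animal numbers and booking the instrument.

Most people would first compare diversity before and after vaccination. That cannot separate the antigen from its carrier. In bulk blood sequencing of mice, empty lentiviral vector lowers diversity about tenfold, much like the vaccine, which is reason to check nanoparticles too.

1. Give a few mice each vaccine, antigen-free particles or buffer. Match particle production, dose, route and schedule, so the comparison isolates the antigen.

2. Collect blood at baseline and near day twelve. Downsample to equal T-cell counts, because sampling depth affects diversity.

3. Compute D = exp(−Σ p ln p), where p is clonotype frequency, and compare log10(D_after/D_before) per mouse to allow for different baselines.

4. Read the controls first. Narrowing with buffer implicates handling or library preparation, whereas narrowing only with vaccine supports an antigen effect.

5. Where control particles also narrow the repertoire, compare the total share of clonotypes above 1% and individual β-chain segments, since these separate the lentiviral groups.

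6. Attribute to the encoded protein only what exceeds the particle control.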